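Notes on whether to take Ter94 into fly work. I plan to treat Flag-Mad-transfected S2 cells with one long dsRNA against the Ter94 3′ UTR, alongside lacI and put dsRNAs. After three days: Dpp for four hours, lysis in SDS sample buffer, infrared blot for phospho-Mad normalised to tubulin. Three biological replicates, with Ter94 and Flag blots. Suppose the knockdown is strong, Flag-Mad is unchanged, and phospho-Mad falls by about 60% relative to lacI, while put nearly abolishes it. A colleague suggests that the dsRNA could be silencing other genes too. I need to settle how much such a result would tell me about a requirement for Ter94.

Let's start with what the controls give us. The lacI dsRNA covers general effects of dsRNA treatment, put shows that the assay reports receptor signalling, and unchanged Flag-Mad rules out simply having less substrate. The Ter94 blot confirms that we hit the intended target.

None of these excludes your colleague's suggestion, because a long dsRNA is diced into many small RNAs, and every replicate uses the same sequence. To explain our result, though, those small RNAs would have to silence another gene strongly enough to remove more than half of Mad phosphorylation. The main culprits are repeats, such as CAN tracts, and perfect matches of about 19 nucleotides or more to other transcripts, both of which we can search for. Without those, any one stray small RNA is a minor part of the pool and must also happen to hit a relevant gene. That is possible, but considerably less likely than an effect of the protein we know is depleted.

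We should also consider that Ter94 handles much of the cell's protein turnover, so its loss could simply make cells sick. A general collapse large enough to explain a 60% fall would probably also lower Flag-Mad and tubulin recovery. Steady levels argue against that, though they leave room for an indirect effect through receptor trafficking or turnover.

So we would read this as good initial evidence that Ter94 is needed for full Dpp-induced Mad phosphorylation in S2 cells, and enough to justify starting fly work if the sequence search is clean. It would not establish direct action on Mad or an absolute requirement. Before making a firm claim, we can settle specificity cheaply by expressing the Ter94 coding sequence without its native 3′ UTR, which escapes this dsRNA, or by using a second, non-overlapping dsRNA. We would expect the first to restore phospho-Mad and the second to reproduce the drop.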